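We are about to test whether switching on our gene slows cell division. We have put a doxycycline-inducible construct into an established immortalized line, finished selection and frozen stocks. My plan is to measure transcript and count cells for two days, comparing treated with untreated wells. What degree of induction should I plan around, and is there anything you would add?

Start by reading how your line was made, noting each introduced regulator and what drives the immortalizing genes. You can plan around 10-100-fold induction if the host lacks the Tet-Off activator tTA. Some lines, HGrC1 among them, still make it. There, tTA runs your construct without drug and rtTA runs it with drug, so both groups may express strongly. Tetracycline-free serum will not fix this.

Next, put a Tet-responsive reporter with no rtTA into the parental line. High activity that falls with doxycycline indicates tTA. Count treated and untreated parental cells too, because shutting down tTA-driven immortalizing genes could mimic the slowing you hope to see.

Then sample your engineered cells at 0, 24 and 48 hours in both conditions. Induction equals 2^(untreated ΔCt − treated ΔCt), where ΔCt is transgene Ct minus reference Ct. Check the untreated ΔCt itself for high baseline expression. This pilot matters because the flat response and growth effect are both inferred from mechanism.

If tTA is active, move this timed experiment to cumate control or a tTA-free line.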